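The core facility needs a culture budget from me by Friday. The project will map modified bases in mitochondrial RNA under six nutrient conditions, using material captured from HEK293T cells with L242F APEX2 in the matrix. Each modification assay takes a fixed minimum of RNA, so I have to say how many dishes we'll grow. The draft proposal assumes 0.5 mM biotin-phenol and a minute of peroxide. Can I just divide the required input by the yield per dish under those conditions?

That quick division would overstate the number of dishes, because it treats a probe-limited yield as all the cells can supply. The draft uses the protein recipe, and in the matrix of these cells 0.5 mM probe limits RNA recovery. I need to settle the chemistry before doing the arithmetic.

Could I just use more of our biotin-phenol? At 5 mM it does recover more, but off-target RNA rises substantially, so I'd be filling the assay partly with transcripts from elsewhere. Biotin-aniline at 5 mM increases the harvest with little change in off-target recovery. That's the reagent to buy.

I'll load it for 30 minutes at 37°C, give 1 mM peroxide for 10 seconds, quench three times with ascorbate, azide and Trolox, and go directly into TRIzol. A full minute would add little RNA.

Dishes per sample will then be required input divided by yield per dish, rounded up, and I'll multiply by six conditions and our replicate count. Friday's budget will specify 5 mM biotin-aniline and the 10-second pulse, with the final dish count set from our first preparation made that way.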